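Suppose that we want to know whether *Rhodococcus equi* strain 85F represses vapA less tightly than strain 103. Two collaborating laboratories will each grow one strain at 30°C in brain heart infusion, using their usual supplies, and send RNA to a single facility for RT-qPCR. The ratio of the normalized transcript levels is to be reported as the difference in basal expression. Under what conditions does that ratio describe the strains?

Begin with what produces each reading. Let B be a strain's vapA mRNA level in glass at 30°C, and let V be the factor by which its growth tube changes that level. The measurement is M = B × V, so:

M(85F)/M(103) = [B(85F)/B(103)] × [V(85F)/V(103)].

Reporting the left side as a strain difference assumes that the last factor is 1. Yet some disposable plastics turn vapA on at 30°C in both strains. V is about 1 for a harmless lot and about 70 for strongly inducing polypropylene. Identically repressed strains could thus appear 70-fold apart. Normalizing for RNA input cannot remove the error, since the extra transcripts are real.

Giving both laboratories the same plastic is insufficient, because they might then be comparing two induced cultures. Dividing by 70 also fails, since V depends on the product and may vary by lot. The solution is to make V equal to 1, which leads to this procedure:

1. Raise each strain's overnight starter in glass at 30°C and pH 7.
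2. Adjust it to an OD600 of 0.1 in 3 mL of brain heart infusion in a glass tube.
3. Incubate for 18 hours at 30°C and 200 rpm, with a matching glass culture at 37°C. The warmer culture should contain roughly 200 times as much vapA mRNA.
4. Repeat with independent starters, and process all RNA alike.

A laboratory wishing to use plastic must estimate V first. It should distribute one starter into at least three tubes of the lot and three glass tubes at 30°C, include a 37°C glass positive control, and assay at 18 hours. The ratio of plastic to glass at 30°C is V. A value near 1 supports using that lot, with glass retained as a running control.

For this comparison, specify glass at both sites and calculate the strain ratio from those cultures.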